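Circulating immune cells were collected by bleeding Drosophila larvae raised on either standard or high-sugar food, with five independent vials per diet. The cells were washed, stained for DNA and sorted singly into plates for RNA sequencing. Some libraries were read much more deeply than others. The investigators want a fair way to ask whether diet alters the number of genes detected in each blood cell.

Each library samples transcripts from whatever entered its well. Mammalian blood can contribute unseen red cells, whose globin consumes reads and calls for a covariate. Flies have no red cells, so the ordinary sampling argument applies.

A gene with transcript share p escapes N reads with probability approximately (1 − p)^N. The expected number detected is therefore the sum of 1 − (1 − p)^N over genes. This rises with N, so downsample wells to equal depth, count detected genes, average within vials and compare the diets using those averages.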